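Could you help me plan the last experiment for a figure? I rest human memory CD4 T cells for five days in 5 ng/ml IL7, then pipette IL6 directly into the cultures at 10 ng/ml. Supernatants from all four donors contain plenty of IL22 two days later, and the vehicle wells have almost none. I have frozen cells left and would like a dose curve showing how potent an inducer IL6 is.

Low controls and high treated values can arise in two ways: IL6 works alone, or it works with help from the IL7 still in your cultures. That help would be invisible in vehicle wells and would survive subtraction. Support for it is limited to a mouse cell line, so let your dose curve decide.

1. Rest the cells as before, wash thoroughly, and make up cells and stimuli without IL7.
2. Restore 5 ng/ml IL7 to half. Give each half vehicle, IL6 at 1, 10 and 50 ng/ml, and anti-CD3/CD28 as a separate positive control. Keep the low doses, since saturation can conceal cooperation.
3. Collect supernatants and count live cells at 24 hours. Follow a negative result out to 48 hours if survival permits.
4. For each donor and dose, calculate (both cytokines − IL7 only) − (IL6 only − vehicle). Consistently positive values mean a more than additive response.
5. Recalculate per live cell, because poor survival can imitate this pattern.

If deprived cells deteriorate or fail the positive control, use the lowest IL7 dose that sustains them and label the potency as conditional on IL7. Even washed cells may retain some priming.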